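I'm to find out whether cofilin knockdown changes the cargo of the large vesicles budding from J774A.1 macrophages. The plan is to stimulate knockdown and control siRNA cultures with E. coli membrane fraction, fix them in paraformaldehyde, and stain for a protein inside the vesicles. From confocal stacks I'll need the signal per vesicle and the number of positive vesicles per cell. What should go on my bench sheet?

Above all, I must permeabilize with only a trace of detergent: 0.0015% SDS and 0.0006% Triton X-100, for 8 minutes at room temperature. I can't assume an ordinary buffer is safe, because just 0.01% SDS with 0.004% Triton takes these vesicles off fixed cells. I'd be discarding the objects whose cargo I want to measure.

For 10 mL, I'll add 150 µL of 0.1% SDS and 60 µL of 0.1% Triton to 9.79 mL of PBS. My block, antibodies and washes will contain no detergent. I'll leave the rocker off and run liquids down the side of each well.

My cargo antibody is untested at this strength, so I'll include isotype and no-detergent coverslips to judge internal signal. If it is faint, I'll first try small detergent increases, rechecking retention and keeping far below the stripping concentrations.

Even done well, this will lose plenty of vesicles. I'll therefore process knockdown and control side by side in exactly the same way, describe the intensities as those of retained vesicles, and report the counts as lower bounds.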